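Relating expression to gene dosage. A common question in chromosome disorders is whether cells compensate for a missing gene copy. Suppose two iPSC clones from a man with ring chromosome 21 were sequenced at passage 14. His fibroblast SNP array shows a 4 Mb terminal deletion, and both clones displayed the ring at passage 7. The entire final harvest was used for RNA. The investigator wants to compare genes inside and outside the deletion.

These records cannot establish dosage at passage 14. A ring may lose or gain long segments in iPSCs while remaining visible in every metaphase, or be replaced by a duplicate of the normal homologue. Restored copies would then masquerade as compensation.

The sound remedy is to regrow each clone from early stocks and take DNA and RNA from one harvest. Compare its SNP array with the donor's, converting log2 ratios by C = 2 × 2^L and calibrating against known regions. Assign one or two copies only within noise, setting aside gains and intermediate values. Check for other trisomies and for two copies with chromosome-wide homozygosity, which signals isodisomy. Prefer this array to banding.

Labels for the existing RNA remain provisional. An unvalidated fallback is to seek runs of low expression with allelic imbalance at donor-heterozygous SNPs. If a fraction f of cells has lost a segment, the expected ring allele fraction is (1 − f)/(2 − f). Never test compensation using labels inferred from expression levels, because the argument would be circular.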